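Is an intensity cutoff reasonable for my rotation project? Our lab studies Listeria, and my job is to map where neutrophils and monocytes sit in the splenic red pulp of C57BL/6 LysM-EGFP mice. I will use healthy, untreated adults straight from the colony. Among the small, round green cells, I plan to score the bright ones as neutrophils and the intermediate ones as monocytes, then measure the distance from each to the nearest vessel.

Yes, that is the usual reading of this reporter, and it suits your animals. The trouble with intensity comes when systemic Listeria infection has taken hold, typically a consideration at one to two days. Splenic neutrophils and monocytes then look so alike in the green channel that, without other markers, they have to be reported jointly as myelomonocytic cells.

Your mice are healthy and untreated. In their spleens, neutrophils really are bright and monocytes intermediate, so the difference you want to use is there.

Take the ordinary care that any intensity measurement needs. Hold laser power and gain constant, and make sure the brightest cells do not saturate the detector. Compare cells at similar depths, since deeper ones appear dimmer. Subtract background, plot the cell intensities, and place the boundary between the intermediate and bright populations. Summarise the vessel distances for each mouse before comparing cell types.

Go ahead and build your map with bright cells scored as neutrophils and intermediate cells as monocytes.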